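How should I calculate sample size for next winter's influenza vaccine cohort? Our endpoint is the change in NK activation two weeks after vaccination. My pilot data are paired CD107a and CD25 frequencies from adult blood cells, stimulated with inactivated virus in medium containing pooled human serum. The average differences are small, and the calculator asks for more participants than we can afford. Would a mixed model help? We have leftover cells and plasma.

Pooled adult serum already carries IgG that supports both markers, so holding it constant leaves little vaccine effect to model. CD25 tracks IgG and type I interferon, without measurably tracking IL-2.

Re-estimate your effect sizes first. For an antibody endpoint, compare CD107a on identical baseline cells given each donor's pre- versus post-vaccination plasma, separately by vaccine type. Intramuscular vaccines can increase it. For a cellular endpoint, calculate the change in antigen-induced IFN-γ in untreated and protein G-depleted aliquots of one serum lot, by cytomegalovirus status. Published findings are inconsistent, so check direction and variance in your leftovers before calculating power.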